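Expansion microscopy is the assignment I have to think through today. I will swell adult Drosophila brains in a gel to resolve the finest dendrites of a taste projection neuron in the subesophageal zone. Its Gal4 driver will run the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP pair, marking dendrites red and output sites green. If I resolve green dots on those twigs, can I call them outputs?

Sharper dots won't tell me their source. In adults, this stock stains that zone green across different taste projection drivers, whether the cells put dendrites or terminals there. I need several brains without Gal4, matched for reporter copies, expanded and imaged identically. I'll keep only signal clearly above their local range. Even that might not be output, so I'll try a third-color membrane label to see whether dots follow my twigs in single sections, then the release-site marker Bruchpilot-short, with its own driverless control. I'll count only twigs that pass both.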